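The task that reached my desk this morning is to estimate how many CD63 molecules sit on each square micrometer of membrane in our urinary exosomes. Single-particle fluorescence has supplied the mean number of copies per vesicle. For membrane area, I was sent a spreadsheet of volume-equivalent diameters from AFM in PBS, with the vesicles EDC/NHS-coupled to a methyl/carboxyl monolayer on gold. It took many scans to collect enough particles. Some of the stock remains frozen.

Area is πd², so diameters that are half the true value would quadruple my density. That monolayer can cause such an error, possibly by breaking or missing large exosomes, and the sparse scans worry me. Volume equivalence cannot undo either loss. I will remeasure on mica given 30 minutes each of 0.01% poly-L-lysine and 0.2% glutaraldehyde, with PBS rinses, where vesicles usually attach better and flatten less. Since that advantage is not widely tested, electron microscopy of the stock will decide which distribution I trust. Only then will I divide copies by mean area.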